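Dear student,

When a peptide binds equally to normal hamster cells and mutants lacking surface sugars, it is tempting to declare the sugars irrelevant. Yet sugar-making cells, of unknown origin, can overrun the mutant culture within weeks, leaving little difference to measure.

Similarly, repressing a bacterial gene needed for feeding can slow growth less when started at inoculation than when started later, possibly because weakly repressed cells get time to dominate. In both cases, growth may replace the population we meant to study.

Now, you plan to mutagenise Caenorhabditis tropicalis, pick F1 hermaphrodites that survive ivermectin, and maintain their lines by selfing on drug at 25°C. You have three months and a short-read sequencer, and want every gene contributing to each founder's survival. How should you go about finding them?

Your lines are changing populations too, and will shed costly alleles they no longer need. A founder could be doubly heterozygous for recessive loss-of-function mutations, one in an essential gene. Descendants protected by two copies of the other could take over, like the sugar makers, and you would miss the essential gene. Here ordinary segregation would supply the winners. Sparse C. elegans evidence suggests this, but your species needs checking.

Freeze the first offspring and sequence that unbackcrossed material with the parent. Keep heterozygous variants, even those absent from a later line that breeds true and is rescued by one gene. Then rebuild the leading allele, and pursue partners if one copy fails on ivermectin.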